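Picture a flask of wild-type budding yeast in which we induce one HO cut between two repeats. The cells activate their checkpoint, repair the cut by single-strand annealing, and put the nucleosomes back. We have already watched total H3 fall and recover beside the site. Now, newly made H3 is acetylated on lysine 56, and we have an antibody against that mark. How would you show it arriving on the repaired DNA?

Most of you would follow H3K56ac per H3 by ChIP, and you would probably get a flat line. Sirtuins appear to strip the mark before it accumulates, even with the checkpoint on. So split the culture and give half 25 mM nicotinamide, a sirtuin inhibitor, from before reassembly onward. Sample closely as the repair product appears, because even the protected signal fades. Look for a brief rise in the treated half that an uncut locus does not share. The evidence here is narrow, so let your own paired cultures test the explanation.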